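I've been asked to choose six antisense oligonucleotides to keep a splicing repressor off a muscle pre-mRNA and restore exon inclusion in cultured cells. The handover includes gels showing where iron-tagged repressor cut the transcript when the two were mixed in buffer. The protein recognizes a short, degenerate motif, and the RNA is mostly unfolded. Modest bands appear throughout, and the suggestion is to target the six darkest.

I should repeat the mapping in 9% splicing-competent nuclear extract before ordering anything. These bands could reflect weak sites available only on naked RNA, which would misdirect my oligos. Extract proteins probably hide such sites, potentially repaying the radicals lost to scavenging. I'll use 0.1 µM transcript, 0.9 and 1.2 µM conjugate, 1 mM ATP and 20 mM creatine phosphate. Precedent is slim, so I'll compare against buffer alone, scoring each over its mock-conjugated cysteine-free control. Then I'll mutate reproducible sites and assay splicing, because even strong contacts may be dispensable.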